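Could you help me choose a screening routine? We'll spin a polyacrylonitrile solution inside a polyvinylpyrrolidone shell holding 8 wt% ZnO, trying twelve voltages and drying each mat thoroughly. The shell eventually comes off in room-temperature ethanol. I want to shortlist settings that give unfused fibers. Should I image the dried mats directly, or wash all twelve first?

Judging a structure with its support still on is risky when the contents have yet to become solid. It can resemble scoring bacteria as protein digesters from one enzyme when growth takes two. With liquid silicone cores, ZnO-loaded shells give convincing fibers that can wash down to an airtight film, so there the particles are best grafted after curing and washing.

Your core, however, has no curing reaction to go wrong. Polyacrylonitrile solidifies as its solvent leaves, and ethanol doesn't dissolve it. By the time you image a dry mat, the cores are already solid and won't run together in the rinse. Image the mats directly and make your shortlist from those pictures.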